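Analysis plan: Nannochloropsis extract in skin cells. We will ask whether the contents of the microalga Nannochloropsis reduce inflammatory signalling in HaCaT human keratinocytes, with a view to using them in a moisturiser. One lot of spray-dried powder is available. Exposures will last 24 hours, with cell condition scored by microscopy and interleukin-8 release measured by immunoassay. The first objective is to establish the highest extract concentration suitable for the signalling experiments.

The customary first move would be to homogenise the powder and dilute until the cells survive. For Chlorella and Spirulina on IPEC-J2 pig intestinal cells, over eight hours or less, that gives limits roughly ten to a thousand times lower than washing the powder first. Haematococcus gains little or nothing. The effect is not established for our alga, cells or duration, but if it carries over, we could dose too low to see any activity. We will therefore compare preparations first.

1. Powder will be suspended at 10 g per 100 mL of isotonic culture medium and divided equally.
2. One portion will be washed twice with medium by low-speed centrifugation and returned to its original volume. The washes will be kept.
3. Both portions will be bead-homogenised at 4°C, checked microscopically for breakage and centrifuged at 200 × g for 10 minutes. Supernatant aliquots will be stored at −70°C.
4. Both extracts, the washes and a medium-only control will share one plate for 24 hours. Doses, expressed as starting powder, will run in tenfold steps from 1% to 0.0001%, followed by finer steps near each limit.
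5. Each limit will be the highest dose without rounding or detachment. Damage from the washes will show that something harmful was removed.

Equal limits will mean that we omit washing. If the washed extract is better tolerated, we will measure protein in both extracts, subtract a medium-only blank and compare damage at equal protein. An advantage that vanishes will be counted as lost material.

If the advantage persists and we need the higher doses, we will adopt washing, provided the washed extract lowers interleukin-8 release, and report both limits. The signalling experiments will use at most half the chosen preparation's limit, with cell health confirmed on each plate.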